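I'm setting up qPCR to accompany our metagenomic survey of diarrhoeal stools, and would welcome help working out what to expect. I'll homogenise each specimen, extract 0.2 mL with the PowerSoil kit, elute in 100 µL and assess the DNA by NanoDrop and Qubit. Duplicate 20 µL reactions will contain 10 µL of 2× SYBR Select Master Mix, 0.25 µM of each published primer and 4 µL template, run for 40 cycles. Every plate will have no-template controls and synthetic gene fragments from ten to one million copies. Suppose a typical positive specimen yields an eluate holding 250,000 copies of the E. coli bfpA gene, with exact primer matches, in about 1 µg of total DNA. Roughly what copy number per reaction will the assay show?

Start with the fraction of the eluate that reaches each well. You are using 4 µL out of 100 µL, or 4%, so 250,000 copies in the eluate gives 10,000 copies per reaction. The same aliquot carries about 40 ng of total DNA, a comfortable load for a 20 µL SYBR reaction. The target sits well inside your standard range of ten to one million copies, where sampling noise is negligible, and exact primer matches mean it should amplify much as the synthetic fragment does.

With stool, it is natural to ask whether bile salts, complex polysaccharides or haem could carry over and delay amplification relative to the clean standards. Enough would have to survive purification to cost about one cycle to halve the estimate, and roughly ten cycles to make 10,000 copies look like your lowest standard. PowerSoil includes an inhibitor-removal step followed by column washes, your 0.2 mL input is within its normal load, and the eluate is diluted fivefold in the reaction. An occasional difficult specimen may still read low, but there is no reason to expect an appreciable loss in a typical extract, and a false negative at this abundance is very unlikely. I would not discount the expected figure for inhibition.

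As a rough guide, the signal should cross threshold in the mid-twenties of cycles, alongside your 10,000-copy standard, with duplicates agreeing within a few tenths of a cycle. To convert back, multiply copies per reaction by 25 for the whole eluate, and then by 5 for recovered copies per millilitre of stool, which here is 1.25 million.

You should expect the assay to show about 10,000 bfpA copies per reaction.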